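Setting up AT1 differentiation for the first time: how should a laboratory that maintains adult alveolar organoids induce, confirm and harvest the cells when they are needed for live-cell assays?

Expand the cells as AT2 organoids, then differentiate them as a monolayer if you can assay in the plate, since AT1 cells are thin and fragile. For suspensions, domes also work.

For monolayers, seed dissociated, early-passage cells at 50,000 to 100,000 per square centimetre on thin Matrigel or laminin, in expansion medium with 10 µM Y-27632 for the first day or two. Near confluence, withdraw CHIR, growth factors and any TGF-beta or p38 inhibitors, and add 10 µM LATS-IN-1. Feed every two days for five to seven days. Using 10% human serum instead of the inhibitor is a simple alternative, although lots vary. Inserts are better for barrier assays, and domes when architecture matters.

In domes, add the inhibitor to complete expansion medium for seven days. AGER induction doesn't require withdrawal, which can leave LATS-inhibited organoids unhealthy and hard to dissociate. Expect AT2 cells alongside largely transitional AT1-like cells, identified by AGER.

In monolayers, look for broad, flat cells that stain for AGER and caveolin-1 and have lost pro-SFTPC, using undifferentiated organoids as the comparison. Back this up with qPCR for AGER, CAV1, CLIC5 and SFTPC, and check KRT17 and KRT5 for transitional or basal drift.

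To harvest monolayers, rinse with calcium-free PBS and apply Accutase or TrypLE for 5 to 15 minutes at 37°C. Domes can need 30 minutes in TrypLE, pipetting and inspecting every four. Collect with wide-bore tips into buffer containing BSA, spin at 300 g for five minutes and use promptly. Sort through a 100 µm or larger nozzle. Run a spare well first to learn your live AGER-positive yield, which varies with the medium and may be low, because flat AT1 cells cover a lot of area and barely divide.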